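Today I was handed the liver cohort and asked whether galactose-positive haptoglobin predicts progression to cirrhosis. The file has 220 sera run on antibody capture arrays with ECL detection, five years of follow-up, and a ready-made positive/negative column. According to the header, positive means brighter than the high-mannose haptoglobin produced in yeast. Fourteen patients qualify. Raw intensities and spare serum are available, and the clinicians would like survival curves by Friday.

My curves will only be as good as that column, and it assumes that protein without galactose stays dark. Yet high-mannose yeast protein can bind ECL, GSL-1 and EEL, and can outshine galactosylated protein with the first two. My negative group might be full of positive patients, distorting any association.

I'll start by plotting the yeast spots beside buffer-only spots. The effect is thinly documented and labs disagree, so I need to see whether we have it.

To rebuild the calls, I'll request β1-4-galactosidase and mock digests of the sera, with removal confirmed independently. An antibody probe must show matched capture, at dilutions where signal still climbs. The new cutoff will be the mean of replicate digested wells plus three standard deviations, once I've investigated any that sit well above buffer. Patients are positive only if they exceed it and their signal falls with digestion. I also want microvirin on every serum, to flag mannose-rich samples whose ECL brightness alone could mislead me.

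The survival analysis waits for those labels.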